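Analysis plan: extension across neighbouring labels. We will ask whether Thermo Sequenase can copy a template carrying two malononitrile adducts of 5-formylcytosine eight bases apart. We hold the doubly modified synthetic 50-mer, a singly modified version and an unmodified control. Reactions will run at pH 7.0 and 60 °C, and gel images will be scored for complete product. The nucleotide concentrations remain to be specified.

We will use 150 µM dGTP against only 37.5 µM dATP, with the other two nucleotides at 75 µM. Although known for reading as T, the adduct accepts both purines, and A incorporation causes pausing. An equimolar or dATP-rich mixture could thus make a readable template look obstructive. Our ratio should roughly halve A incorporation relative to equal concentrations. Because supporting evidence is sparse, we will inspect stalled versus complete product for each template. Persistent heavy pausing will prompt a lower dATP:dGTP ratio, with the unmodified control revealing any dATP starvation.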